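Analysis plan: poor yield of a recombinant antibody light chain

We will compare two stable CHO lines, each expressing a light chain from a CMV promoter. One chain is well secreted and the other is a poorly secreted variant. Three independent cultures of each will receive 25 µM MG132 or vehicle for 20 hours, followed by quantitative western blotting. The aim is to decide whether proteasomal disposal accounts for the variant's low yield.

The conventional analysis treats a stronger band as proteasomal degradation and a weaker one as its absence, which assumes that the drug leaves synthesis alone. That assumption fails for CMV-driven serum amyloid A in chicken LMH cells, where a day in 50 µM MG132 reduces the transcript and sharply depletes both cellular and secreted protein. The effect is not established for CHO cells or light chains, so interpretation will depend on a transcript measurement.

1. Every combination of line and treatment that is blotted will have a matched well for RNA. We will treat the RNA with DNase and measure light-chain mRNA by RT-qPCR, with controls lacking reverse transcriptase. A stable endogenous transcript will not substitute for this assay.

2. We will calculate ΔCt as transgene Ct minus reference Ct, and ΔΔCt as treated ΔCt minus vehicle ΔCt. Relative mRNA is 2^(−ΔΔCt), provided amplification is close to fully efficient.

3. Raw reference Ct values will be compared at equal RNA input, since a shared decline can disappear on normalisation.

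4. We will count viable cells and blot for polyubiquitin to confirm inhibition.

5. Light chain will be quantified in lysate and medium, so that altered secretion is not mistaken for altered abundance.

6. If mRNA or viability declines, we will first try 1–10 µM for 2–8 hours and repeat these measurements. Such a treatment may not preserve both, and it will be accepted only if it does so while accumulating polyubiquitin.

Where inhibition is confirmed, cells are healthy and the transcript is steady, accumulation will count as evidence of proteasomal disposal. Where the transcript falls, band intensity will count neither for nor against it. We will then decide the question by a short pulse-chase, adding MG132 or vehicle after labelling and summing the labelled chain in cells and medium.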